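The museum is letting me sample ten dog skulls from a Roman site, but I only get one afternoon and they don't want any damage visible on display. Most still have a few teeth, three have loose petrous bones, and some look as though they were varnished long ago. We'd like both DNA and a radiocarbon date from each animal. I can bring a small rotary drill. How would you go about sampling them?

I'd take the three loose petrous bones and one tooth from each other skull, ideally on loan for clean-lab sampling. Otherwise:

1. Confirm each petrous belongs to its skull, photograph everything and allow 20 minutes per dog.
2. Change gloves, foil and bits between animals, and bleach the work surface.
3. Remove the outer surface and drill slowly, collecting 50 mg beside the cochlea for DNA.
4. For teeth, ease one out, cut off a root with its DNA-rich cementum and reseat the crown. If none comes free, drill the petrous from underneath.
5. For dating, take 500 mg of solid root or hidden bone.

Avoid varnish, which can skew dates and often shows under a UV torch. Warn the dating lab about it, and request stable isotopes, since eating fish inflates ages.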